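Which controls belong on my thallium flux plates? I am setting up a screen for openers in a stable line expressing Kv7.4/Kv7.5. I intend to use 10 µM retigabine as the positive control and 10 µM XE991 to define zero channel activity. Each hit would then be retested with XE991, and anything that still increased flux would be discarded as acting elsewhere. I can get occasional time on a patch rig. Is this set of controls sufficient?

Your discard rule could throw away real openers. It assumes that XE991 leaves nothing for them to work on. With cloned Kv7.3/Kv7.5, about half the current persists in 10 µM XE991, and at −20 mV adding 10 µM retigabine enhances it to above the untreated level. Your rule would call that off-target, although no second target is involved. Cloned Kv7.4 is mostly blocked and shows little recovery.

Your Kv7.4/Kv7.5 line might resemble either, and what one lab sees is not always what the next sees, so spend your rig time on this before screening.

1. Confirm that both subunits are expressed. One practical option is quantitative PCR plus immunostaining, but don't infer their ratio from the brightness of different antibodies.

2. Patch a few cells near the voltage they reach in your stimulus buffer. Record Kv7 current in vehicle (Iv), then in 10 µM XE991, waiting until the trace has stopped shrinking (Ix). Keep the blocker on and add 10 µM retigabine (Ir). This step matters most.

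3. Work out Ix/Iv, the share left unblocked. If it is substantial, XE991 wells cannot define zero activity. Then gauge rescue with (Ir − Ix)/(Iv − Ix), where zero means none and one means a return to the starting current.

4. Run those three treatments on a flux plate, matching incubation time, temperature and buffer as closely as you can. A large drop in flux with XE991 does not by itself prove full block.

5. Repeat the recordings with representative hits, since they need not behave like retigabine.

If a compound brings the current back, its flux signal in XE991 is no evidence of another target. If it raises flux while the current stays nearly shut off, investigate other routes. For now, add vehicle wells, wells with both drugs and parental cells lacking the channel, and keep hits that survive XE991 until you have patched them.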